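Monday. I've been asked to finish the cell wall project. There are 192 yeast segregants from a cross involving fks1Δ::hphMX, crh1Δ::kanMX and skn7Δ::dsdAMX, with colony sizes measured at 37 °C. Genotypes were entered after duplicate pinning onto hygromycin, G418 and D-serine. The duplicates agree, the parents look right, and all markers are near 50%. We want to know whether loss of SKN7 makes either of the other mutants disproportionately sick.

The SKN7 column rests entirely on D-serine growth, and every interaction we care about involves it. That selection depends on nitrogen source and uptake, and may miscall far more strains than the antibiotics do. Random errors at rate e in both directions would scale my estimates by about 1 − 2e, so 15% wrong would cost nearly a third. Worse, if slow fks1Δ strains get read as sensitive, I could manufacture an interaction.

The tidy records don't settle this. Both pins could be wrong for the same reason, the parents lack most of these gene combinations, and false positives can offset false negatives.

So the main job is colony PCR at SKN7 on all 192, whether they grew or not, from the stocks used for the heat assay. I need an outside primer facing two others, one within dsdAMX and one within SKN7, with products I can tell apart on a gel. Each batch gets both parents and a tube without template. I'll redo empty lanes. Anything with both bands gets restreaked and has its ploidy checked.

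I'll keep the antibiotic scores, but amplify those loci in about thirty strains drawn from every class. One confirmed mistake means typing everyone at that locus. Even a clean sample only puts the rate below about 3/n, here 10%, with 95% confidence. I'll also ask whether anyone has RNA or sequence data, where deleted genes should show only background.

Next I'll tabulate plates against bands, look for clustering by direction, plate or background, and retest mismatches from single colonies. The spreadsheet gets separate plate, PCR and final columns. Unresolved strains stay blank, and I'll recheck segregation before fitting the final calls.

Little is known about how often this marker misleads, or exactly why. My mismatch table will tell me whether our plates can be trusted alone next time.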